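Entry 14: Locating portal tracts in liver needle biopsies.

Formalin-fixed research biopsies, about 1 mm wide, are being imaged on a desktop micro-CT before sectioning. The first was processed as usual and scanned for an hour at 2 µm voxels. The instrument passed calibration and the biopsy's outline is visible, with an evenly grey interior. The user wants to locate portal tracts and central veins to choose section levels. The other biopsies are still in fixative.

Likely cause: Tissue and wax attenuate X-rays similarly, so small voxels alone cannot reveal the anatomy.

First remedy: Trim the unstained paraffin sample to a narrow core, extend the scan to many hours, correct for drift and apply phase retrieval. Cellular detail is achievable, though not in every laboratory, and liver is often awkward. Stain sections from this core to see what your scanner misses. Keep paraffin if it suffices or blocks must remain intact.

Second remedy: Freeze-dry a fixed biopsy so that its spaces hold air. Leave out eosin, which is an unreliable cure. Treat with acetic acid, wash with phosphate-buffered saline and ultrapure water in turn, dehydrate in ethanol, snap-freeze and lyophilise to steady weight. Scan it immobilised in a dry, sealed, thin-walled tube. Once rehydrated and paraffin-embedded, it can still take H&E and immunostains.

Cautions: The biopsy may contract to two-thirds of its length, around 30% of its volume, while mostly keeping its architecture. Validation is slight, so record sizes, inspect for cracks and try each antibody alongside routinely processed tissue.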